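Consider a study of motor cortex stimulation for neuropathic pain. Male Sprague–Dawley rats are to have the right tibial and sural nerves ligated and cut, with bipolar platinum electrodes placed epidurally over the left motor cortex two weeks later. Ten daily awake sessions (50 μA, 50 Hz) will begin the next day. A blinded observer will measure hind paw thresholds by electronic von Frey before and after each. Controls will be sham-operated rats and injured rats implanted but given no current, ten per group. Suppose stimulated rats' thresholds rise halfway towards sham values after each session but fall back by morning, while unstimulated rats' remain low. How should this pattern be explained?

Let's start with what the controls cover. Implanted rats given no current share the surgery, handling and repeated testing, yet their thresholds stay low, so we can attribute the rise to stimulation.

If we were nevertheless wrong about pain relief, what would those controls have missed? Current could produce tingling that distracts the rat or changes withdrawal. But we test after the session, and evoked sensations should largely stop with the current. They would have to persist throughout testing and be strong enough to erase half the deficit, which is unlikely with 50 μA delivered epidurally.

We could also imagine motor suppression delaying withdrawal, since the left cortex controls the injured right paw. Again, this modest current is unlikely to cause lasting weakness, and withdrawal is largely spinally organised. Descending inhibition of sensory transmission, by contrast, can readily outlast stimulation.

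We should therefore read the pattern as partial, temporary relief of neuropathic mechanical hypersensitivity, probably through modulation of thalamic and descending pain pathways, although this design does not identify the circuit. The morning return means that the effect wears off while the nerve injury persists, with no evident cumulative benefit over ten sessions.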